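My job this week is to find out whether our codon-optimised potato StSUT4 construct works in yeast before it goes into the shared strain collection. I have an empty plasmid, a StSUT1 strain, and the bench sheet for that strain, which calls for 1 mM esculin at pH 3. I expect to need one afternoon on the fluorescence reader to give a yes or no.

That sheet was written for a high-affinity carrier, and mine is a SUT4. At 1 mM, a perfectly good construct could match the empty plasmid while StSUT1 shines. I'll make 8 mM esculin at pH 5 my starting condition, with empty-plasmid cells in the same solution. Since labs don't all get the same outcome, I'll run all three strains once at 1 and 8 mM, with and without 20 mM sucrose or sorbitol. The strain record will specify the lowest concentration giving above-background uptake that sucrose selectively cuts.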